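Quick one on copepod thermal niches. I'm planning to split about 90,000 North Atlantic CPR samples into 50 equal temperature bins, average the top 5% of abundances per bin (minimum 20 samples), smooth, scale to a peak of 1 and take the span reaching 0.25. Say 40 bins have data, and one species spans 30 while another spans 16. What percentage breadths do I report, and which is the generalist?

If I imagine this ranking turning out wrong despite tidy curves, my first suspect is the 0.25 cutoff, because sample minimums and smoothing can't tell me whether it is a sensible height. A species with a sharp peak and long, low shoulders could look narrow at 0.25 and broad at 0.1. But reversing 30 bins against 16 means closing a nearly twofold gap. For roughly bell-shaped curves, moving to 0.1 widens both by about 30%, and moving to 0.5 narrows both by about 30%, leaving the order intact. A reversal would need markedly different shapes, which I have no reason to expect here. The cutoff affects the percentages and could swap close neighbours, but is unlikely to swap these two.

My next suspect is the edge of the sampled range. If the narrower species were still abundant in the warmest or coldest occupied bin, I would be measuring only part of its niche. It would need another 14 bins beyond the data just to draw level, so this matters mainly if its curve is plainly cut off near its peak. I can see that from the plot, and would label any span touching an edge as a minimum. It would not alter which species occupies more of the sampled range.

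That leaves the denominator. The ten bins without data say nothing about either species, so I would use the 40 with data, assuming they meet your 20-sample minimum and the spans are counted among them.

I would report 75% (30/40) and 40% (16/40), and call the 30-bin species the thermal generalist and the 16-bin species the relative specialist. I would describe these as realised niche breadths, expressed as a percentage of the sampled temperature range at a threshold of 0.25 of peak abundance.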